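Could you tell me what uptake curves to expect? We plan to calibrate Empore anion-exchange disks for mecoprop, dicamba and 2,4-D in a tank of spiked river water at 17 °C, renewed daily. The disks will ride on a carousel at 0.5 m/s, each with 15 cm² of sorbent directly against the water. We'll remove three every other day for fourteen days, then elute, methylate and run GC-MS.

What catches my eye is how long you are asking an unshielded material to last. A time series treats early and late samplers as identical devices. If exposure itself changes them, the later points stop being comparable, and some may be unobtainable.

Your carousel provides conditions in which bare Empore anion-exchange disks can begin losing their structure after about seven days, for reasons nobody has established. Expect quick initial uptake, early bending towards equilibrium, heavy humic staining and scattered replicates. From around day 8, expect disks that are hard to handle and elute. That puts four of your seven time points at risk, and no cleanup of the extracts will rescue them.

I would save bare disks for presence-or-absence work lasting one to four days. For your fortnight, cover each with a 0.2 µm polyethersulfone membrane, soaked overnight in methanol and rinsed, and use the same assembly in the field. It should survive, but its curves won't all be straight, because the quickest compounds get halfway to equilibrium in about six days. Fit M(t) = M∞(1 − exp(−kt)) for each herbicide, and regress mass on time only as far as ln(2)/k. Divide that slope by the mean water concentration to get your sampling rate.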